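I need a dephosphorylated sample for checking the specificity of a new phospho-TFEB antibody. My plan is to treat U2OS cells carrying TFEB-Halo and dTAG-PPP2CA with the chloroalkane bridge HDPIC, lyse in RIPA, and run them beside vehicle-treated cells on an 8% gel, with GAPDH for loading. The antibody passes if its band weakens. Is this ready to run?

Your negative control is meant to contain the same protein in the same amount, minus one modification. But you're making it inside living cells, where a compound that latches onto a protein can also cause it to be lost. A sample short of antigen gives a weaker band with any antibody against it. So an antibody that ignores TFEB's phosphorylation could pass your test, with GAPDH looking perfectly even.

With these reagents, that is a real prospect. HDPIC depletes TFEB-Halo in a dose-dependent way, leaving a fainter band at the original height, and does so even without active recruited phosphatase. The covalent label may make the fusion less stable, though this hasn't been shown. PPP2CA itself is capable: brought in by the non-covalent bromoTAG-dTAG bridge BDPIC, it dephosphorylates TFEB promptly. No tag and ligand combination can supply a standard until it has been verified on that target.

So change the plan. Split an untreated lysate made without phosphatase inhibitors, and incubate half with lambda phosphatase, adding inhibitors to the other half. TFEB should drop by roughly 20 apparent kDa. If you also want a cellular control, give bromoTAG-TFEB cells carrying dTAG-PPP2CA 100 nM BDPIC for two hours. Pass the antibody only if its signal falls while total TFEB shifts and persists.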